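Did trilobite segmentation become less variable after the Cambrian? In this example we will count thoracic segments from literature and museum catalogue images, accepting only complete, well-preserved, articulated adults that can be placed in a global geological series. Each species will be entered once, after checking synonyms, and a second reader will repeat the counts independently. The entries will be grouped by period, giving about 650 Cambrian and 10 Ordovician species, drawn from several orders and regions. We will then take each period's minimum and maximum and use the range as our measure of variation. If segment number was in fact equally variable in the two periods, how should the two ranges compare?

Let's draw one distribution of segment counts and use it for both periods, so that variability is identical by construction. We take 650 species from it, then 10, and mark the smallest and largest in each sample. The worry is that a range can only grow as we add species, and the larger sample has 65 times as many chances to catch a rare extreme.

How much does that matter? For a bell-shaped distribution, 10 draws span roughly three standard deviations on average, while 650 span a little over six. With an illustrative standard deviation of three segments, we get ranges of roughly 9 and 19. We can also pool all 660 species and ask where the two extremes fall. Ignoring ties, both land in the Cambrian sample about 97% of the time.

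Could the fact that counts are bounded whole numbers rescue us? It could if species crowded into just a few values, so that ten were enough to reach both ends. But trilobites mostly have middling counts, with a thin tail running to several dozen segments, and that tail tends to widen the gap. Checking synonyms and repeating counts makes each entry reliable, but cannot supply the extremes that we never sampled.

So we should expect the Ordovician range to be much narrower, roughly half the Cambrian range or less, even with no change in variability. That result alone would not show that segmentation became more constrained. To make a fair comparison, we repeatedly draw 10 Cambrian species, calculate their range, and see whether the Ordovician range is unusually small among those draws. We can also compare standard deviations or interquartile ranges, which depend far less on sample size. With only ten Ordovician species, though, we could detect only a large change, so our most useful next step is to add many more.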